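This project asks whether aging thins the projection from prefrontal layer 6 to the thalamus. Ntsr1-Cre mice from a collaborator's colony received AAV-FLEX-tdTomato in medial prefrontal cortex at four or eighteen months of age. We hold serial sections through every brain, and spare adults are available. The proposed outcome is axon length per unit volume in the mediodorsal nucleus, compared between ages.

The age comparison will wait until we know which cells we labeled. The line's layer 6 reputation comes from primary cortex, and its prefrontal pattern varies between laboratories.

1. We will obtain the founder designation. GN220 can mark relatively few layer 5a neurons with dense accumbens axons and none in layer 6. A line listed as GN209 can mark chiefly layer 6 corticothalamic neurons. Founder line has not been tested as the cause, so records cannot replace histology.
2. We will immunostain tdTomato and count somata against calbindin (layer 2/3), Ctip2 (layers 5b and 6), and FoxP2 (layer 6). The gap between the first two bands defines layer 5a.
3. We will divide axon length by imaged volume in both nucleus accumbens and thalamus, comparing them as a ratio within each mouse.
4. We will inject motor cortex in spare mice, where conventional labeling would argue against faulty virus or animals.

Mainly layer 6 labeling permits the planned comparison. Layer 5a labeling means changing drivers, probably to FoxP2-Cre. An empty thalamus alone will count as neither axon loss nor failed surgery, especially where somata are scarce.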